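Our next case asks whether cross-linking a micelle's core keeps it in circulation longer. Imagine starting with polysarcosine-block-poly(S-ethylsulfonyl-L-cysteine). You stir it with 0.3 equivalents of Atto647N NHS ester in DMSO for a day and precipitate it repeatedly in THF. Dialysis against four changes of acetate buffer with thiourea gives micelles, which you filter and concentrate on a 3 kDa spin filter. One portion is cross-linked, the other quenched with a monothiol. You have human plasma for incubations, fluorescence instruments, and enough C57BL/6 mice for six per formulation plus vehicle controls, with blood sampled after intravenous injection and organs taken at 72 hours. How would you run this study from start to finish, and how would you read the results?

We would compare the formulations by fluorescence correlation spectroscopy, first in buffer and then in plasma at 37 °C, where faster diffusion signals disassembly. We would then randomise the mice, inject matched doses, and sample blood within minutes and at about 1, 6, 24 and 72 hours. After subtracting vehicle background, we would compare areas under the blood curves, later-phase half-lives and organ fluorescence. Slower loss of the cross-linked micelles would mean that cross-linking prolongs circulation, with greater plasma stability pointing to the cause. Matching curves would mean that it adds little for this polymer.

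This reading relies on fluorescence tracking polymer, so could leftover free dye mislead us? It would have to supply a substantial share of the signal, yet repeated precipitation removes it before there are cores to shelter it, and dialysis and spin filtration further deplete a molecule under 1 kDa. Both formulations also inherit the same residue from one batch. A trace would mostly clear early in both groups, so we can attribute a gap lasting many hours to cross-linking.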